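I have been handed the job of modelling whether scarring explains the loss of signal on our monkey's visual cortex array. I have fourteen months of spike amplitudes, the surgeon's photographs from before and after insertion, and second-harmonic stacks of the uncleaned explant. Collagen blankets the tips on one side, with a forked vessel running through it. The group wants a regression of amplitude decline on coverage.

My predictor only means scarring if that collagen grew there in the animal. Pia is collagenous too, and it could have landed on the tips during extraction. I would then be explaining months of decline with something that happened after the last recording.

The forked vessel gives me a way to check. I will position the grid on the pre-insertion photograph, trace the vessels facing the tips, and overlay their mirror image. If the same branches were there before implantation, at least some of this blanket is pia. Evidence for such matching is sparse, so I want shifted and rotated versions to fit worse.

Then I need those channels' spikes. Large ones support penetration, and large late ones favour displacement at removal. Early spikes alone leave room for gradual lifting by meningeal growth. Consistently poor signals decide nothing.

I will look separately for cellular growth along the shanks, then label coverage pial, probably fibrotic or unresolved. Pia stays out of my predictor, and I will fit the model with and without unresolved electrodes.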